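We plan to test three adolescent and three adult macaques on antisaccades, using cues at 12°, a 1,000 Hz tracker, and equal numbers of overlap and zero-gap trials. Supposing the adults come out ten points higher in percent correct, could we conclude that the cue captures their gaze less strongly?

**Best answer:** Your score collapses responses made at different stages of a decision. When each stage has its own sources of failure, a better average can reflect a change in any of them, or simply in when subjects answer.

Macaque capture can peak about 100 ms after the cue, whereas nearly all your saccades will probably start after 150 ms. You could therefore credit adults with weaker capture when they just wait longer or forget the rule less often. You could conclude only that they score better.

To separate these explanations, make fixation offset the go signal and interleave trials where it precedes the cue by 100 or occasionally 200 ms. Keep fast guesses, and plot each animal's accuracy against cue-to-saccade time. Compare the dip below chance and the time of recovery to 75% correct, taking lapses only from the plateau. Findings differ between labs, so confirm that your curves show a well-sampled dip before interpreting it.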